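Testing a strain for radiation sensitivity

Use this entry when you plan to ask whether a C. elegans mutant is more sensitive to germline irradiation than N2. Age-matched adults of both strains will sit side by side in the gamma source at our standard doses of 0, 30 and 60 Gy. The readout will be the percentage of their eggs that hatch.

1. Keep the standard doses. A pilot is needed when aiming for a RAD-51 focus count, since wild-type mid-pachytene nuclei gain about a third as many foci as predicted breaks, and differences between labs call for a local check. A hatching comparison uses neither number.

2. Expose the strains together, because the conclusion rests on equal doses.

3. Collect eggs over the same interval, so that both strains are sampled alike.

4. Divide each hatching percentage by that strain's unirradiated value to allow for baseline lethality, and compare the strains at each dose.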